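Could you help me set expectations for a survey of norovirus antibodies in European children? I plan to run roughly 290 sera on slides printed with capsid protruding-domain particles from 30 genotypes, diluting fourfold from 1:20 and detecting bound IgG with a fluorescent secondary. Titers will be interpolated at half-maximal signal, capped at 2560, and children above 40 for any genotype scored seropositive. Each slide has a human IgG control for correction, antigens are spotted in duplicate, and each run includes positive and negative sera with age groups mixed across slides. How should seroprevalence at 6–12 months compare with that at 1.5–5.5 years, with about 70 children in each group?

The protruding domain is the exposed, variable part of the norovirus capsid, and IgG binding to it reflects previous infection or, in young infants, maternal antibody. Related genotypes cross-react to some extent, so scoring any of 30 as positive essentially asks whether a child has met norovirus at all. Maternal IgG has largely waned by about six months. Infections then accumulate quickly, with repeat exposures raising titers and broadening recognition.

Your cut-off of 40 is close to the first dilution, so it is reasonable to ask whether weak signals could make prevalence look high. However, a titer above 40 requires the curve still to exceed half-maximal signal at that dilution, which is bracketed by your 1:20 and 1:80 measurements. A faint spot just above background will not qualify, and your negative sera will show where background lies. The same threshold applies to both age groups, which are mixed across slides, and repeatedly infected children should generally be well above it. Moving the cut-off could reclassify some borderline children, but is very unlikely to erase the age difference.

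Expect seroprevalence to be clearly lower at 6–12 months than at 1.5–5.5 years. As rough planning figures, I would allow 30–60% for the infants and 80–95% for the older children, depending on country and sampling season. The infants sit near the trough between maternal and acquired antibody, and many positives will recognize only a few genotypes. Older children should have higher titers, some reaching your cap, and broader reactivity, probably with GII.4 prominent.

With 70 children per group, the 95% confidence intervals will be roughly ±12 percentage points for the infants and ±7 for the older children. That is ample to detect the expected rise of some 30 points or more.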